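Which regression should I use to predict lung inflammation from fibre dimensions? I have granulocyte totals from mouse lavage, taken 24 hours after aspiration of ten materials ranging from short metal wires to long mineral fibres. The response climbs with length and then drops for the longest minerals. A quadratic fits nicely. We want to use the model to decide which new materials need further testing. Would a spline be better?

Verify that downturn before fitting either. Your response variable measures cells recoverable from airspaces. The longest minerals may be causing so much thickening and congestion that cells stay in the lung. A model trained on those values could excuse your most harmful materials from testing.

You need unlavaged lungs at the same dose and 24-hour endpoint. If none were saved, run parallel lavage and histology groups, including vehicle and short and long controls. Fix with 10% formalin, cut 4 μm sections from each lobe, and stain with haematoxylin and eosin. Score infiltration, early granulomas and interstitial thickening blind, using a scale chosen in advance.

Now plot score against count. If both decline for the longest minerals, the drop has support. If lesions remain severe, flag those counts as probable underestimates, treat their ranks as unresolved, and do not let the model clear similar fibres. Avoid scaling them upward, since this bias is too little studied to quantify.

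Also report fibre number, which is dose mass divided by (density × π × diameter² × length / 4). Equal masses can deliver quite different numbers.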